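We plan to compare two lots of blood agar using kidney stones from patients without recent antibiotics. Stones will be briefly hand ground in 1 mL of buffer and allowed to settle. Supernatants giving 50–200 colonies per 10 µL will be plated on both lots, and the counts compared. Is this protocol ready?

Drug carryover is no concern, since these patients are untreated.

The material is only coarsely opened, however, and sheltered targets can escape processing. Similarly, wall-digesting enzyme applied to intact bacteria probably leaves inaccessible wall undigested. With sparsely colonized stones, brief grinding probably traps enough organisms to give false negatives that bead beating would avoid.

That error matters when the question concerns the stone's contents. Ours concerns the agar, and both lots receive the same countable liquid. Trapped cells are missing equally from both and cannot change the ratio. Proceed with grinding:

1. Draw off each supernatant and mix it.
2. Spread 10 µL portions on both lots, alternating between them.
3. Incubate together at 37°C for 48–72 hours.
4. Compare counts within each supernatant.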